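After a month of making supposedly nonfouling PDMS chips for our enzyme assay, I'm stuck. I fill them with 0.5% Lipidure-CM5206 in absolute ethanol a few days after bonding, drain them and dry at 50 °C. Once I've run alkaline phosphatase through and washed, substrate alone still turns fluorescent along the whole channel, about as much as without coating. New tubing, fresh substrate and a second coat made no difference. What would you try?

I'd switch to 0.5 wt% Lipidure in 1:9 (v/v) ethanol/chloroform. Applied from ethanol alone, it can leave PDMS about as sticky as before, and a second coat inherits the same problem. Chloroform swells PDMS, which probably lets the chains enter the surface and become trapped as it shrinks.

In a fume hood, dissolve 71 mg in 1 mL ethanol plus 9 mL chloroform. Use glass and PTFE, as chloroform attacks polystyrene and acrylic. Fill briefly and drain, checking a spare chip first for distortion or delamination. Dry in the hood overnight before your 50 °C step. Hydrate in buffer for an hour before use.

Compare that with your present method and an uncoated chip, measuring the fluorescence slope with flow stopped. Run substrate through each before adding enzyme to establish the background. Fluorescent BSA in spare chips will show any gaps in coverage.

If your chips can't tolerate chloroform, test your ethanol solution within about 15 minutes of plasma bonding, leaving it in for five minutes.

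If carryover persists, I'd try these in order:

- Block native, hydrophobic PDMS with 1% Pluronic F-127 for an hour, and keep about 0.05% in all buffers to replenish it.
- Use 1% BSA as a block, with 0.05% Tween 20 in the washes, after checking the BSA for phosphatase activity.
- Graft PEG-silane straight after plasma if your assay can't tolerate additives, since it attaches covalently.

Alkaline phosphatase is a harsh test because traces keep generating signal, so use the lowest practical concentration and compare initial rates. A long incubation can exhaust the substrate and make a much improved coating look as bad as none.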